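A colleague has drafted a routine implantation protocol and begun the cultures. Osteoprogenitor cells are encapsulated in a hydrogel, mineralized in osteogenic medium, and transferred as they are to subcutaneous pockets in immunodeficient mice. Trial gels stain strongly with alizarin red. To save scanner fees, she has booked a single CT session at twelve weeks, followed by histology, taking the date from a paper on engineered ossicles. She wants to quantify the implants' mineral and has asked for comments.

The twelve-week date is the main weakness. It assumes that mineral accumulates after implantation, but these gels receive no osteoinductive factor. In that setting, mineral can be visible for the first three weeks and mostly gone from about week 5. One late scan could be empty, with no way to tell when the mineral was lost. I recommend the following revisions.

First, reread the source paper's methods. Ossicle protocols often include BMP-2. If this one did, only a control arm without it is a suitable guide for her.

Second, decide what the implant is for. If she needs trabecular bone, marrow or simply mineral that lasts twelve weeks, she should add BMP-2 at implantation. Otherwise, she should move the scans to about weeks 1, 2 and 3 and take all terminal samples by week 3, expecting detectable mineral but not necessarily an increase.

Third, help the gels show up early by supplementing the first three days of induction with supersaturated calcium and phosphate, starting a fresh batch if necessary. Each gel should be scanned before surgery. Neither that scan nor the alizarin staining shows that the mineral will survive.

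Fourth, test the dates in a few animals, because the evidence for this timing is slight and her donor, gel and mineral load may behave differently. She should scan weekly through week 5 with an unchanging threshold and a hydroxyapatite phantom. Mineralized volume multiplied by mean mineral density gives content, and dividing by each implant's starting content gives the fraction retained. The endpoint belongs before any substantial drop.

Finally, confirm mineral in explant sections. If she wants to attribute it to the implanted cells, she must verify that separately, because the supplement can precipitate mineral and host cells may add more, particularly with BMP-2.

These dates should not be carried over to bone defects, dense ceramics or factor-releasing constructs.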